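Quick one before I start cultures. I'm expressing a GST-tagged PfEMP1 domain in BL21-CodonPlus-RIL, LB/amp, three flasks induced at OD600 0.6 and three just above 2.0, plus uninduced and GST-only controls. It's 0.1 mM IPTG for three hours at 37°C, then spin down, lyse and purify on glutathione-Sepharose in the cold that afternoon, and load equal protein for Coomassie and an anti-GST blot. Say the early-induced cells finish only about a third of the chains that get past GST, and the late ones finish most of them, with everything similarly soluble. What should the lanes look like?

GST purification gives a single band when nearly every chain carrying the tag is complete. That is often untrue of Plasmodium sequences, which are AT-rich and full of codons that E. coli handles poorly, and the RIL tRNAs only partly help. Because GST is at the N-terminus and folds independently, chains abandoned beyond it still bind the resin and the antibody. With similar solubility, your eluates should roughly reflect what the cells made.

Reading short bands as unfinished chains also assumes that the protein survives purification. A cysteine-rich PfEMP1 domain may fold imperfectly in the cytoplasm, and clipping would leave similar GST-bearing fragments. However, to erase your contrast, proteases would have to cut around half of the full-length protein in the late preparations specifically. BL21 lacks Lon and OmpT, and you are purifying cold on the same day, so I would expect only minor clipping. A little cell pellet boiled directly in sample buffer would show on the blot whether the fragments predate lysis.

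The early-induced lanes should therefore show a full-length band at 26 kDa plus your domain's mass, with a substantial ladder or smear running down towards 26 kDa. The late-induced lanes should show a stronger, dominant full-length band with only faint shorter products. Since you are loading equal protein, total Coomassie staining will be similar, but distributed differently. Coomassie follows mass, so the early full-length band will hold more than a third of the stain, roughly half if the fragments average half its size. The blot counts tags, so it should be nearer one-third full length, with the ladder looking more prominent, especially as small proteins transfer better. GST alone should give one strong band near 26 kDa, and the uninduced control little or nothing beyond slight leaky expression. Equal loading shows the proportion that is intact, so use total recovered protein to compare yield per flask.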